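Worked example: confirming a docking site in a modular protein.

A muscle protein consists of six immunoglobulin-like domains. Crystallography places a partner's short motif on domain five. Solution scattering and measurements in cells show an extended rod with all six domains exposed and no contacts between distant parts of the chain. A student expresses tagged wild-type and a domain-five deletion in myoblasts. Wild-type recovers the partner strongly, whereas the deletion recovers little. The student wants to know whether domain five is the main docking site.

The informative detail is that the protein is extended, with every domain exposed. Below saturation, recovery is roughly proportional to the sum of each site's accessible fraction divided by its dissociation constant. When a repeated protein folds back on itself, those fractions may be small. Deleting one domain can then release the others and lift recovery above wild-type. In this rod, the sites are accessible from the outset, so the deletion subtracts one contribution without enlarging the rest.

The conventional analysis is therefore appropriate. The student should perform at least three independent pulldowns, each including wild-type, the deletion and the tag alone. Inputs should contain comparable amounts of partner, and bands should be measured within the detector's linear range. Dividing partner signal by captured bait corrects for differences in expression and capture.

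A reproducible fall towards background, together with the crystal structure, supports domain five as the main docking site under these conditions. Residual signal above background leaves room for weaker sites elsewhere, but does not alter that conclusion.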